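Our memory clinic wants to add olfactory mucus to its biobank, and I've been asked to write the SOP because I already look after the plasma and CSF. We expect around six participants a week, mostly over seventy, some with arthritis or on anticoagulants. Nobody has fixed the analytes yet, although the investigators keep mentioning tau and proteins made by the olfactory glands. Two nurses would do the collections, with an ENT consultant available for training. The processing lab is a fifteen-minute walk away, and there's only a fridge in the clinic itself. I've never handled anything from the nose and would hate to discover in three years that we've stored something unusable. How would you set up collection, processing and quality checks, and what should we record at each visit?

I'd pilot two methods in opposite nostrils on 10 to 15 people before banking. Endoscopically placed olfactory cleft sponges give undiluted mucus and suit people who can't kneel, so they're your practical core sample. However, they may collect mostly respiratory mucus. A small head-down lavage pools in the cleft and is the better default for gland proteins, though that may not hold for tau. Have the consultant train and sign off both nurses. If neither method is feasible, bank anterior nasal strips and label them as nasal fluid.

With the participant seated, place one small synthetic sponge per sampled side, with a retrieval thread, between the middle turbinate and upper septum for five minutes. Fix the material, timing and any anesthetic spray in the SOP. For lavage, instill 1 mL of 37°C saline while they kneel forehead to floor, wait one minute, then help them up and catch the drainage. Screen for neck, joint and fall risks, and don't substitute an upright rinse. Don't stop anticoagulants, but agree on exclusions and a nosebleed procedure with ENT. Defer during colds, and do smell testing first.

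Put sponges in preweighed tubes on wet ice, carry them over in a cool box, and aim to freeze within an hour, with the fridge only for brief holding. Reweigh, spin through a perforated insert at about 1,000 g for five minutes at 4°C, then clarify at 10,000 g for ten. Expect tens of microliters per side, sometimes nothing. Keep sides separate and store additive-free 10 to 20 µL aliquots in small low-binding screw-cap tubes at -80°C. Keep the pellets and sponges too. Freeze lavage immediately in a liquid nitrogen dry shipper, unless your pilot validates wet ice.

In the pilot, test tau recovery through the sponge and tube, delays of one, four and 24 hours, and freeze-thaw losses. Tau will probably need an ultrasensitive assay validated for mucus. Routinely measure total protein, hemoglobin, albumin for plasma leakage, and a gland marker such as LCN15. Judge cleft origin by LCN15 per microgram of protein relative to a respiratory sponge, rather than by placement or yield. If lavage is richer, bank it from those who can manage it, and analyze the methods separately. Make a reference pool for every run and for annual stability checks, and bank blank sponges from each lot.

Record age, method, posture, operator, side, placement quality, dwell time, sponge lot, sprays, bleeding, yield, and collection and freezing times. Add smell score, nasal disease or surgery, recent infection, smoking, nasal medication and antithrombotics. Take plasma the same day, so you can judge whether nasal tau simply leaked from blood, and make sure consent covers unspecified future assays.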